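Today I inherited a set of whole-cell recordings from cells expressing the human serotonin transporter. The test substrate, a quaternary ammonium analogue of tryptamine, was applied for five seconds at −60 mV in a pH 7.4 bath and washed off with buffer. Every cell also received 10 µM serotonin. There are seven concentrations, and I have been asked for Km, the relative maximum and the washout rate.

I should analyze these recordings as they stand, at pH 7.4 with the buffer washout. I will divide each steady current by that cell's serotonin response, fit I = Imax·C/(Km + C), and fit single exponentials to the decays at a nearly saturating concentration.

The aromatic scaffold did make me pause. A lipophilic amine that can shed a proton crosses the membrane as a neutral base, inhibits from inside, and later seeps out to rebind. For such a compound I would want a pH 5.5 bath and a direct switch into saturating blocker. But this nitrogen is quaternary. It has no proton to lose and stays charged, so acidification would have no neutral base to suppress. Labs have had mixed results with that remedy anyway, and anyone adopting it for a tertiary analogue should check it by comparing both pH values and both washouts.

My remaining checks are routine. I will confirm that solution exchange was faster than the decay and report the ionic conditions. If the rate matches serotonin's, I will say only that release is no slower than the transporter's return step.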